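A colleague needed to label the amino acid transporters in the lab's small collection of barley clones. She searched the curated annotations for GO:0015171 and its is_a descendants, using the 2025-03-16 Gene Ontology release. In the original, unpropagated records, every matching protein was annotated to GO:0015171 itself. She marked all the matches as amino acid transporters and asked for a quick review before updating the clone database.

Look first at which terms supplied the proteins. Here the root supplied them all, and its definition is exactly the class she wants. Correct annotations can turn into false labels when proteins arrive through a mistaken link between terms, as glutamate-gated ion channels (GO:0004970) do in this release. In that case, the misplaced branch must be removed before proteins are collected. None of her matches depends on a link between terms, so there is nothing to prune. Her usual procedure is sound, and she can update the database as planned.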